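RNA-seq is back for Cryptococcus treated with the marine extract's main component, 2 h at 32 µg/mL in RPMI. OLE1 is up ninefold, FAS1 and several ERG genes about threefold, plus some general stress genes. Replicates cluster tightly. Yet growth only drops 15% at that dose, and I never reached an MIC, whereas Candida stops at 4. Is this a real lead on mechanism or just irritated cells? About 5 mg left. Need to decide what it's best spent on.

It looks like a real lead. Ninefold OLE1 induction with little growth inhibition suggests a shortage of unsaturated fatty acids or a stiffened membrane, with FAS1 and ERG genes compensating. Ole1 inhibition is my best bet, although expression alone cannot identify the target. If you tested in air, first spend about 0.2 mg on paired Cryptococcus MICs in air and host-like 5% CO2. Such inhibitors can look inactive in air yet work in CO2, possibly because it remodels the membrane, though yours may not. Use RPMI-MOPS without serum or Tween, both at 35°C for 72 hours, checking pH and drug-free growth in each. Trust a reproducible drop of fourfold or more. Then work mainly on Candida, adding Cryptococcus in CO2 if it responds.

1. Start with fatty acid rescue, using under 0.5 mg. Repeat the MIC with oleate or palmitate at about 100 µM on fatty acid free BSA, plus BSA alone and an unrelated antifungal control. Rescue by oleate alone points to desaturation, while palmitate rescue suggests synthesis. Rescue by everything could mean sequestration.
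2. Allow 1 mg for fatty acid GC-MS in both species after 2 to 4 hours, using small cultures and Candida near half its MIC. A rising saturated to unsaturated ratio supports Ole1 inhibition and argues against sequestration.
3. If those agree, use 0.5 mg to test a Candida OLE1 heterozygote or overexpression strain for shifted sensitivity.

Keep the remainder dry and frozen. If rescue fails and fatty acids are unchanged, try sterol profiling, then resistant mutant selection in small volumes. If Cryptococcus grows in both atmospheres, it may simply compensate or pump the compound out, so I'd hold off on more RNA-seq or higher doses.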